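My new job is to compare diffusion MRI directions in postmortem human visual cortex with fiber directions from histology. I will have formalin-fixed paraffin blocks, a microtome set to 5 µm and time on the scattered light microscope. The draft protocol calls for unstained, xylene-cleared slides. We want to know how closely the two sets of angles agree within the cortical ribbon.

The ribbon is gray matter, so I need to reorder this. Some sections of this kind, if not all, give cortical orientations in paraffin but keep only their white matter orientations after xylene. I could end up with nothing to set against the MRI. Staining would recover some cortical signal, perhaps incompletely, so stained rescans remain an option. The wax angles have yet to be independently validated, so I will report agreement without calling them ground truth. I will scan before clearing, with the exposure turned well down for the bright wax.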